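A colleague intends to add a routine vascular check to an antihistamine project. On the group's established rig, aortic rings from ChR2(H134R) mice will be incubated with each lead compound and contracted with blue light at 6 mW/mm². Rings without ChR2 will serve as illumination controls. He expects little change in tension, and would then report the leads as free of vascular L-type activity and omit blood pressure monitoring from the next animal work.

The proposed assay cannot justify dropping that monitoring. At 6 mW/mm², ChR2-expressing aorta develops close to full force even when L-type channels are blocked, probably because calcium comes in through the opsin. A clean lead and a potent blocker could both give the reassuring result he expects. His ChR2-negative controls would not expose this, nor the alkalinization that sustained bright light causes in isolated aortic cells.

He should use fresh rings at 0.05 mW/mm², comfortably under the limit of about 0.1, and accept roughly one third of maximal tension. Each session needs a 1 µM nifedipine control. Its blocked fraction, 1 − T(nifedipine)/T(vehicle) for plateau tension T, should reach about 95% or more before a negative result is trusted.

The leads must also tolerate blue light. Any that reduce tension need calcium current recordings, as other channel effects can look the same.

Revise the assay to use dim light, and keep blood pressure monitoring in the plan until those results can be assessed.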